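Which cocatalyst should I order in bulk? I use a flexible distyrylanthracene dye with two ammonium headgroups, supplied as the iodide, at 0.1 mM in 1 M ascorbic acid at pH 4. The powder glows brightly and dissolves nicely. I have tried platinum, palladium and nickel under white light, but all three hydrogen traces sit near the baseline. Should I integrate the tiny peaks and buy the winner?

Best answer: Those peaks cannot rank metals, because your dye is probably inactive. It needs aggregation to restrict its motion, and molar ascorbate can dissolve it despite the ionic strength, probably by displacing its iodide. Titrate sodium iodide into that same medium until fluorescence yield plateaus, trying around 25 mM, and confirm particles microscopically. Platinum still works with iodide present. Mix quickly, since annealing can cost roughly tenfold in activity. That evidence covers one dye family, so include salt-free controls for each metal, then rank them using identically prepared aggregates.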